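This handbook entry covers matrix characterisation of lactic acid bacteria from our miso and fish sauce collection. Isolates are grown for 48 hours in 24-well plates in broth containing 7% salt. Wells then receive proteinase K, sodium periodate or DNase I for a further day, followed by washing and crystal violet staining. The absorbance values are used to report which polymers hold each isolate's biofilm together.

Crystal violet absorbance is roughly attached biomass times dye bound per unit biomass. Protease and periodate can therefore increase it, possibly by loosening cells without detaching them. This is thinly documented, and both disperse many biofilms, so assess every isolate.

1. Always include DNase. DNA may be structural at 48 hours, and salty spent broth does not necessarily prevent digestion.
2. Stain spare wells at dosing, because continued accumulation means you are also testing development.
3. Prepare complete-buffer controls and cell-free blanks, because ingredients such as SDS can bind dye.
4. Take photographs before eluting, because absorbance hides any spreading of the layer.
5. Compute R = (treated absorbance − its blank) / (buffer control absorbance − its blank). Use two-sided tests, since looking only for removal misses increases.
6. Report R below one as support for the target's role in retaining or building biomass. If R is near one, verify reagent activity in that broth, since an inactive reagent gives the same result.
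7. If R exceeds one, count attached cells, because darker wells prove neither growth nor absence of the polymer.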